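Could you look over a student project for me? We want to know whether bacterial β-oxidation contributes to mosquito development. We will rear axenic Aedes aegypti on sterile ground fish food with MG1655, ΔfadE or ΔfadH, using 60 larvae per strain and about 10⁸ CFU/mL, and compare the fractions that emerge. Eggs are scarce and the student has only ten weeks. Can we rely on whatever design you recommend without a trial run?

Test all three strains from a low inoculum, and keep your planned dose as the comparison. At about 10⁸ CFU/mL, both knockouts yield as many adults as wild type. Started low, they fall behind, with roughly half to two-thirds of larvae reaching adulthood despite similar bacterial growth and successful colonization. Your present design would miss that.

You can adopt the two-dose design without a trial, because the masking is established for these strains in this host on fish food. The exact low dose does need a local check, and colonization must be measured during the experiment, since ΔfadE reportedly fails to colonize from a reduced inoculum under other conditions.

1. Try wild type at a nominal 10³ CFU/mL, plating the suspension to verify delivery. If it does not reliably support development, increase the dose until it does.
2. Set up each strain at the chosen low dose and at about 10⁸ CFU/mL, again plating the inocula. Leave a control group axenic.
3. House larvae individually on equal rations. Check them every day for 14 days, noting who emerges and when, who stalls and who dies.
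4. Plate water samples over time, and allow extra larvae for CFU counts, including some at the fourth instar. Without these counts, poor colonization and poor metabolic support look alike.
5. Compare each knockout with wild type at the same dose. For a defect seen only at low dose with normal counts, continue low and confirm the gene's role by complementation. If counts are also down, try an intermediate dose first and resolve growth or colonization before making a metabolic claim. Agreement between doses means there is no sign of masking for that strain.

Commit to both doses now, and spend your first eggs on the wild-type check.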